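Each egg of the worm C. elegans is fertilized in a tiny pouch, which then squeezes it out. Silence a gene involved and the pouch may still empty, failing only when the worm is held still. Crawling possibly supplies the missing push. A fault can stay invisible while something else covers for it.

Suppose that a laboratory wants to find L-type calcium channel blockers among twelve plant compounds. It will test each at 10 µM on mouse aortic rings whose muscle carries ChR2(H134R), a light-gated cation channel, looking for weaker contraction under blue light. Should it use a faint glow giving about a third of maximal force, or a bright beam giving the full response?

Here too, one mechanism is judged solely by whether the work gets done, so any helper will conceal its loss. The calcium channels are the pouch, and the counterpart of crawling is apparently calcium flowing through ChR2 itself. Real blockers would be thrown away.

The faint glow wins. Bright light contracts these arteries almost fully even with L-type channels shut, and makes their cells more alkaline besides. To choose the setting, measure force from 0.01 to 7 mW/mm² with and without a proven blocker, 1 µM nifedipine. Screen where it erases at least 95% of the contraction, probably near 0.05 mW/mm², and include it in every run.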